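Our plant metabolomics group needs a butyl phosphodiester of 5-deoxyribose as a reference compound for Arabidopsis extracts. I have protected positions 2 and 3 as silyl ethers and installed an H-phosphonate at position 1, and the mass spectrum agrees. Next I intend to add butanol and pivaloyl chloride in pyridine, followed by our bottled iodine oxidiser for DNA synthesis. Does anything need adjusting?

Your phosphorus sits on the anomeric carbon of a silylated deoxysugar, where activation makes it a good leaving group. Pyridine can replace it, so an N-glycosyl pyridinium salt could become a major by-product. Choose the less nucleophilic 2,6-lutidine, and give the coupling around 22 hours under ³¹P NMR monitoring. Bottled oxidiser usually contains pyridine, so prepare your own with 1.5 equivalents of iodine in 50:1 lutidine/water. Anticipate a yield near 40%, though this is an extrapolation to your sugar. Verify the linkage through the anomeric proton's phosphorus splitting.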